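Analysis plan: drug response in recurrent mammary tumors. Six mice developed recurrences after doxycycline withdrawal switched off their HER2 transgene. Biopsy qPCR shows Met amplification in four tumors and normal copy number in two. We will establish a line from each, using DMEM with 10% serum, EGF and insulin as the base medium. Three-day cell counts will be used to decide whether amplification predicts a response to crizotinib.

A quick comparison of drug with vehicle could label responsive lines resistant. Amplified cells may still need hepatocyte growth factor (HGF), despite serum, EGF and insulin, and a stalled culture leaves little growth to inhibit.

We will therefore plate each digest with 250 ng/mL HGF from the outset, keeping a smaller unsupplemented culture. Early passages will be compared with their tumor by Met qPCR, since a falling copy number could mean overgrowth by other cells or amplicon loss.

All six lines will receive vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib. The endpoint is doublings over three days, log2(final count/starting count), with drug and vehicle compared at equal HGF. Any comparison whose vehicle wells fail to grow will be reported as uninterpretable.

Growth gained with HGF and lost under crizotinib will indicate ligand dependence, subject to matching changes in phospho-Met. Similar growth throughout will indicate Met independence.

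Evidence for this requirement is limited and differs among laboratories, so the analyst must verify it line by line. Lines that prove ligand-independent will be maintained without HGF.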